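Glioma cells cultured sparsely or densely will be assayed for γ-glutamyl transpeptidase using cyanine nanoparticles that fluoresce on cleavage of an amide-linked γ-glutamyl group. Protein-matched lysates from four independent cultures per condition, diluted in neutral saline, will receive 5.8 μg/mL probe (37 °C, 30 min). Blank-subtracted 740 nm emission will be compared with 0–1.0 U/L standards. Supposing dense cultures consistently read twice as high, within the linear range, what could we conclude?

If this result were wrong despite clean blanks and good standards, the cause would have to be something in the lysates that those controls lack. One candidate is activation without the enzyme, by thiols, amino acids, salts or redox-active compounds. Your switch, however, is an amide bond, which is very stable at neutral pH and 37°C for 30 minutes. Dilute cell metabolites will not hydrolyse it appreciably, and strong oxidants tend to bleach cyanines. To explain the doubling, such a reaction would have to supply at least half of the dense cultures' signal and depend on density. That is unlikely, and the γ-glutamyl linkage also resists most ordinary peptidases.

The other candidate is a matrix effect. Proteins and lipids can change cyanine brightness, while glutathione competes for the enzyme and amino acids can act as acceptors. These could shift the absolute U/L values relative to purified standards. But you are comparing the same cells at matched protein, and dilution greatly lowers the metabolite concentrations. The two sets of lysates would need very different matrices after dilution to produce a consistent twofold gap, and nothing here suggests that.

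You could reasonably conclude that dense cultures have about twice the γ-glutamyl transpeptidase activity per unit of lysate protein under these assay conditions. Protein matching means that this is not simply a matter of having more cells. A GGT-inhibited aliquot would be an easy confirmation, and I would expect it to remove most of the signal in both groups. The result does not tell you whether there is more enzyme or more active enzyme, or whether cell contact, slower growth or medium depletion drives the increase.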